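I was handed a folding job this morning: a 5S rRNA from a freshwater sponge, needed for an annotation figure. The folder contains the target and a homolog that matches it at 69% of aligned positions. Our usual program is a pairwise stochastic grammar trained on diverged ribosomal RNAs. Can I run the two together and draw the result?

My worry with this kind of grammar would be identical inputs. It seems to learn that conservation means pairing, so perfectly conserved loops can attract false pairs. Sensitivity then stays at the single-sequence level while a smaller share of the predicted pairs are right.

But these two are 69% identical, comfortably within the useful range of about 55–80%. They supply the sort of variation the model was trained to read. I'll fold them together as usual, extract the sponge structure and label the drawing as a prediction.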